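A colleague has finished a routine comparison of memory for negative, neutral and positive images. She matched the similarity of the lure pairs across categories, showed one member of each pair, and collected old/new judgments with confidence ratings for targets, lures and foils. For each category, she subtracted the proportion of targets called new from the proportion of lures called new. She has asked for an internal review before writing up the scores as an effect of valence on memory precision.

The main difficulty is that these scores cannot show that anyone noticed a change. "New" is the natural answer both when a participant recalls the original and sees a difference and when the original never comes to mind. The subtraction does not identify which happened, and neither do the matching and confidence ratings. This matters because scores built on "new" and on "similar" can order emotional and neutral images in opposite ways.

I recommend running the task again with "old" for identical images, "similar" for images resembling studied ones and "new" for entirely new ones. Everyone should receive the same definitions, and each category needs its own foils.

The primary measure should be P(similar | lure) − P(similar | foil), obtained per participant and category and entered into a repeated-measures analysis. Recognition should appear separately as P(old | target) − P(old | foil). Her present score can remain for continuity, without being read as success. She should expect it to be around one or two tenths, compared with roughly a half under two choices.

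She should also print the complete response table. In a category with few "similar" answers to lures, surplus "old" answers suggest that lures were mistaken for originals, while surplus "new" answers suggest that originals were not retrieved. Many "similar" answers to targets would suggest hedging.

A claim about valence also requires independent ratings of all images, foils included, because negative images tend to be more arousing. She should divide each valence into high- and low-arousal halves with matched valence ratings and compare their corrected scores.

The evidence for this advice is limited to immediate testing of young adults, and the formats have not been compared experimentally. Randomly assigning people to each format would check it. Her existing data remain suitable for standard signal detection measures, and neither score directly measures neural pattern separation.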